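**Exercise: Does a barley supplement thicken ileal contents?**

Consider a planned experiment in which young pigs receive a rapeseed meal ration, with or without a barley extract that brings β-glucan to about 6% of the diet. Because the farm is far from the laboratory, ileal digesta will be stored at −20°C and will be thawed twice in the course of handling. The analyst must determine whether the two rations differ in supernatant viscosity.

**Procedure and interpretation**

Material of this kind requires paired readings. Measured directly after thawing, supplemented and control supernatants are almost indistinguishable. When both have been heated, the supplemented one is more viscous by severalfold or more. An unheated match is therefore insufficient evidence that the supplement has no effect.

Centrifuge the digesta at 12,000 × g for 10 minutes. Determine supernatant viscosity at 20°C and 129 s⁻¹, incubate the liquid at 80°C for 10 minutes, cool it, and repeat the determination. Treat controls identically, then calculate:

Heated ratio = heated supplemented viscosity ÷ heated control viscosity

The denominator matters. Heating approximately doubles control viscosity, so an unheated denominator would overstate the ratio about twofold.

The ratio describes the whole extract, which contains starch and other polysaccharides besides β-glucan. Whether the heated or unheated value better approximates the animal's intestine is an open question, and physiological claims require a check against fresh, unheated digesta. For the stored samples, tabulate all four means, giving each ration before and after heating.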